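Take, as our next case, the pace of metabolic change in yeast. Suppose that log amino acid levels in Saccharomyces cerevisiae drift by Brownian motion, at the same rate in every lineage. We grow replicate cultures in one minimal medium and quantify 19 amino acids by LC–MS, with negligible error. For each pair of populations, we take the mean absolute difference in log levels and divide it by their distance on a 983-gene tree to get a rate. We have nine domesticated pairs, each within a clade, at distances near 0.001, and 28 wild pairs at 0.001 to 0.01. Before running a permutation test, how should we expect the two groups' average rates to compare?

Let's start with what Brownian motion gives us. Over a tree distance d, the difference in log level has variance σ²d, so its expected absolute value is σ√(2d/π). Dividing by d leaves a "rate" proportional to 1/√d. Our statistic therefore falls with distance even when every lineage has the same σ.

Is the mismatch in distances large enough to matter? We set the expected rate at 0.001 to one, which is where our domesticated pairs sit. A wild pair at 0.004 scores 0.5, and one at 0.01 scores about 0.32. If wild distances are spread evenly on a linear or log scale, they average roughly 0.5 to 0.6. The effect would be small only if nearly all the wild pairs sat close to 0.001.

We should also ask what the handling does. Minimal medium makes cells synthesize their own amino acids, washing and quenching can leak them, filters and tubes can retain some, and extraction solvent and residual salts affect recovery and ionization. However, any proportional loss shared across strains cancels in a log difference. Strain-specific losses would have to rival the biological differences, and our premise of negligible error excludes that.

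So we should expect the domesticated pairs to look faster, by roughly 1.7 to 2 times for a broad spread of wild distances, with no true difference in evolutionary rate. A permutation test could well call this significant, because shuffling labels ignores the link between group and distance. We should instead divide the mean squared log difference by distance, which estimates σ² at any separation, or compare only pairs at matched distances. On either basis, we expect the groups to agree.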